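**Handout: Leaving room for an effect**

An ingredient given to every sample can use up the range in which a treatment would show itself.

Toxicologists, for example, reveal certain DNA lesions by adding repair inhibitors, which leave measurable strand breaks. A dose tolerated by simple bronchial cell layers damages differentiated airway cultures, for unknown reasons. The controls then start high, and a harmful chemical has less room to stand out.

Treating all groups alike makes such a comparison fair, but does not make it sensitive.

**Exercise**

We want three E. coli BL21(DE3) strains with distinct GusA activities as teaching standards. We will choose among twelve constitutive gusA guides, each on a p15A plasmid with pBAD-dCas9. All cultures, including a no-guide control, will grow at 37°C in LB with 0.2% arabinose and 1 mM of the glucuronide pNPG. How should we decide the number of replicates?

**Solution**

Replication depends on the gaps between strains relative to noise. Like the repair inhibitors, arabinose is there to make the assay work, but moves the baseline in the treatment's direction. At 0.2% it keeps GusA low despite pNPG, probably through catabolite repression. Intermediate and strong guides would crowd together, and extra replicates would be spent resolving tiny gaps.

The airway assay needs some inhibitor, whereas this one can begin with no arabinose: leak from this construct can give about 100-fold knockdown. Pilot a few likely strong guides for three hours without added sugar, alongside the control with and without pNPG. Assay washed, permeabilized cells. If pNPG raises the control roughly 100-fold and good guides largely undo that rise, screen all twelve without arabinose and calculate replication from those gaps and their scatter.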